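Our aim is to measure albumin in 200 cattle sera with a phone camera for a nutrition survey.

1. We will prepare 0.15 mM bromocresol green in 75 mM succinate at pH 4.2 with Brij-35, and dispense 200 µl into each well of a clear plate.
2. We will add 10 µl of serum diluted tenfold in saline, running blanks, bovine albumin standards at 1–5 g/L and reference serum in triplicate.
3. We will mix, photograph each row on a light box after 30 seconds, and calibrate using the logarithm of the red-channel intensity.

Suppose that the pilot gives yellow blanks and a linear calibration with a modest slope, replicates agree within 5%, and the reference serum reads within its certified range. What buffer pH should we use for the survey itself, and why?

The modest slope is the only pilot result that might tempt me to change the pH, so I want to know whether it signals a problem. Bromocresol green works because albumin binds the dye and favors its blue form at a pH where the free dye is still largely yellow. Raising the pH would make the wells bluer, but it would also ionize more free dye, increasing the blank and using up the camera's range. Lowering it would reduce the background, but could weaken the albumin response too. Yellow blanks tell me that the background is already suitably low.

I would expect a fairly shallow slope from a phone anyway. Its red channel collects a broad band of wavelengths around the absorbance peak of the bound dye, and its image processing compresses intensity differences. What matters is the size of the response relative to the noise, and replicates agreeing within 5% suggest that it is adequate for a nutrition survey.

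The concentrations also fit together. Cattle serum containing about 30 to 40 g/L of albumin becomes 3 to 4 g/L after dilution, comfortably within the standards. The highest standard gives only about 3.6 µM albumin in the well, against roughly 140 µM dye, so running out of dye is unlikely, and the linear calibration supports that. Nor can I see the samples shifting the pH appreciably, since each well receives the equivalent of just 1 µl of serum in 200 µl of well-buffered reagent.

Globulins could inflate the readings because they also react with the dye, but they do so more slowly, and photographing each row at 30 seconds limits their contribution. Bovine standards avoid a species mismatch in dye binding. Most usefully, the reference serum reads within its certified range, which argues against a substantial bias from the serum matrix or the camera. One reference cannot represent every animal, but nothing here suggests that another pH would be more accurate.

I would use pH 4.2 for the survey, and I am confident in that choice. It keeps the free dye mostly yellow while allowing albumin to produce a measurable color change, and the pilot shows that it does this well enough in your setup. Go ahead as planned.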